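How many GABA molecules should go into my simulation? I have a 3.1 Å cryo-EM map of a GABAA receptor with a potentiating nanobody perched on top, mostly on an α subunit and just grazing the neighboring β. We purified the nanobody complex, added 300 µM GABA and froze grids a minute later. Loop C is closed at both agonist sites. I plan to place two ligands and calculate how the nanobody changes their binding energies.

Best answer: Your map may support only one. A potentiator added first can apparently close the contacted subunit's pocket from a distance, shutting out even saturating GABA. Predict that the pocket whose loop C belongs to the grazed β is closed but empty.

Refine without symmetry, contour for strong GABA density at the other site, and inspect the suspect pocket at that level, checking that its side chains are equally clear. Build only supported ligands. Evidence for this effect is thin, so test it with GABA-first grids, which should also give a better starting model for two-ligand calculations.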